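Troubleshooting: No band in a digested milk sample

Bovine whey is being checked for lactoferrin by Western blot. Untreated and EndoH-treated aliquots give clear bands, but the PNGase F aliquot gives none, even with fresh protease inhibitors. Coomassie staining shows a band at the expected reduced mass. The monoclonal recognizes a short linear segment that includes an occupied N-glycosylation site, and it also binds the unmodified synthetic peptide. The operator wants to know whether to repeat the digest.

Suspect lost antibody recognition before repeating anything. Although removing sugars should uncover the segment, PNGase F also converts its glycosylated asparagine to aspartate. The added charge may block binding even outside the critical contacts. EndoH leaves that asparagine in place.

Probe a duplicate blot with polyclonal anti-lactoferrin. A shifted band confirms that the protein survived and transferred, so use that serum for these digests. The charge mechanism remains unproven, but you can test it by comparing binding to peptides carrying each residue.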